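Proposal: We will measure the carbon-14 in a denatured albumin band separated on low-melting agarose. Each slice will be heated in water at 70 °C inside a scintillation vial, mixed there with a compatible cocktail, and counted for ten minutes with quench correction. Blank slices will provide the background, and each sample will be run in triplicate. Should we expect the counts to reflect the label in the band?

Review: Melting a gel around an unprotected protein recalls a known difficulty, in which heated material is captured on a surface and then resists release. When agarose is dissolved in hot iodide and passed over silica, much of the protein apparently stays on the column, possibly through oxidative crosslinking, unless a thiol is added before heating.

That loss requires a step in which bound protein must come off a support or be left behind. Your procedure has none. The entire slice stays in the vial that is counted, and a carbon-14 atom decays at the same rate whether or not its protein has aggregated.

The counts should therefore represent the band. No reductant is needed, so melt, mix thoroughly, count and subtract the blanks as proposed.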